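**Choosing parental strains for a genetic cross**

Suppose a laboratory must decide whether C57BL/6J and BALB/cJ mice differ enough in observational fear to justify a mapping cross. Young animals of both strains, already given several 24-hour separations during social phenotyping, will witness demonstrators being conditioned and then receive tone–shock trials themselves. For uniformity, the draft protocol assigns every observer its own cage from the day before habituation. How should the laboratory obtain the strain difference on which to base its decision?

Keep observers of both strains with their cagemates before and between sessions, and separate them only briefly for procedures. Isolating everyone looks evenhanded, but it affects the strains unequally. Young C57BL/6J observers with repeated earlier 24-hour isolations freeze less after about two days alone, mainly during their own tone–shock trials. The same period does not change freezing in BALB/cJ observers, which show little socially acquired freezing to begin with. The draft could therefore understate the C57BL/6J advantage and lead the laboratory to abandon a useful cross. Isolation may reduce the boost from witnessing distress or may lower conditioning or freezing generally, but group housing is appropriate in both cases.

1. House observers in stable groups, for example of four, and match the strains for age, sex and earlier separations.
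2. Within each strain, randomly assign half to witness tone–shock pairings and half to witness tones only. These controls distinguish observational effects from ordinary strain differences in conditioning.
3. Habituate all observers and give each the same single priming shock.
4. Run two daily sessions in which observers hear and smell the demonstrators, testing the strains alongside each other. Return observers to their cagemates between sessions.
5. Begin testing about 15 minutes after the second session. The mice may spend this short interval alone. Use a shock that keeps freezing below ceiling.
6. Score the initial tone-only responses separately from responses after direct shocks begin. The initial responses are the cleaner measure of socially acquired fear.
7. For each period and strain, subtract the controls' mean freezing from that of the shock witnesses. Then subtract the BALB/cJ difference from the C57BL/6J difference, and calculate a confidence interval that accounts for shared cages.

Proceed with the cross if this contrast, measured in group-housed animals, is large enough to map with the number of offspring the laboratory can test.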